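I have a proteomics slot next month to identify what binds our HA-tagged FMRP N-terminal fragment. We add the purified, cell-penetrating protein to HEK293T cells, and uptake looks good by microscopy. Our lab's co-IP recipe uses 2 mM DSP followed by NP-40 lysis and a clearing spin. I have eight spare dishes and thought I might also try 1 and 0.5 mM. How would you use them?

I would give those eight dishes 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP. Note that the unit is micromolar. All three of your proposed doses are likely to leave most of the fragment in the pellet, probably caught in crosslinked RNA-protein networks. Expect it to stay soluble around 1–10 µM, some two orders of magnitude lower.

Add freshly made DSP to washed cells in PBS, allow 30 minutes at room temperature, and stop with 20 mM Tris, pH 7.5, for 15 minutes. After lysis and clearing, run matching proportions of pellet and supernatant on a reducing gel. Probe for HA and endogenous FMRP. Work upward through the doses until either protein's pellet-to-supernatant ratio clearly rises above the untreated dish, then use the preceding dose. If the pilot falls through, use 10 µM.

That figure has narrow support, and it may not outperform leaving DSP out. Before your slot, look for larger species on a non-reducing gel, confirm bait enrichment, and compare FMRP recovery against an uncrosslinked pulldown.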